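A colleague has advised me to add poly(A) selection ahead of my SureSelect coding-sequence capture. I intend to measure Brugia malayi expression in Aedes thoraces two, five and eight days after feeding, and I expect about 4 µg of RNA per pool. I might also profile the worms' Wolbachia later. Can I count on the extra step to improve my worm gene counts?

Yes, make it your default for this system. Selection nearly eliminates the rRNA that otherwise survives capture. Expect close to half of the worm reads to be coding, against a fifth to a third without it. Overall, skipping it costs around two to six times as much sequencing for the same coding counts.

Divide each extract first, and freeze an unselected portion for Wolbachia, since bacterial capture needs total RNA. For the worm, put 1,000 ng into poly(A) selection, build the library, and hybridize 200 ng for 24 hours at 65 °C.

Because outcomes vary from lab to lab, begin by capturing your lowest-burden pool both ways and sequencing lightly. Use a joint mosquito, worm and Wolbachia reference, allow multimappers so the rRNA shows, and drop rRNA-overlapping genes from the coding tally. If the unselected library already gives enough coding reads at a price you can pay, you may skip the step. If rRNA crowds them out and selection does better, select at all three time points.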